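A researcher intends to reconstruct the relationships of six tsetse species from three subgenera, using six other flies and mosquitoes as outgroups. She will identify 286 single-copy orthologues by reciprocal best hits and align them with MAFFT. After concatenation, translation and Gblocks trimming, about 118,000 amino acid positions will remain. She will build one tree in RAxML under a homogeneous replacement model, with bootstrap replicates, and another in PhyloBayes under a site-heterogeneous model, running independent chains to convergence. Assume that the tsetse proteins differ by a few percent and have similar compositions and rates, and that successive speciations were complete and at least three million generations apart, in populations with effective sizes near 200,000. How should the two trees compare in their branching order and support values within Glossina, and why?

The step with the most potential to mislead is concatenation, because it imposes one history on all 286 genes. Your numbers let us size that risk. Three million generations divided by twice the effective population size gives at least 7.5 coalescent units per internal branch. The expected fraction of discordant genes is about two-thirds times e to the power of −7.5, or roughly 0.04%, which is about a tenth of one gene per branch. Incomplete lineage sorting is therefore negligible, and complete speciation leaves little room for the extensive introgression needed to overturn the majority signal.

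The preparation steps also do more than their intended jobs. Reciprocal best hits can admit an occasional paralogue, and aligning nucleotides before translation can disrupt reading frames unless codons are preserved, which she should check. Gblocks discards some real variation along with poorly aligned sequence. These effects would have to remove most of the signal or consistently favor one wrong grouping, which is unlikely with such similar proteins. Even a branch with only 0.1% amino acid change would carry roughly a hundred substitutions across 118,000 positions.

Finally, the distant outgroups add long branches, which a homogeneous model can misplace when sites are saturated or lineages differ in rate or composition. Within Glossina, divergence of a few percent means few repeated substitutions, and similar rates and compositions give the outgroups no particular lineage to attract. The site-heterogeneous model may fit better and lengthen the deep branches, but it has little to correct among the tsetse.

She should therefore obtain the same branching order within Glossina from both programs, with bootstrap values at or near 100% and posterior probabilities at or near 1. Both methods are reading abundant, nearly unconflicted signal, and under your assumptions their shared tree should be the species tree.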